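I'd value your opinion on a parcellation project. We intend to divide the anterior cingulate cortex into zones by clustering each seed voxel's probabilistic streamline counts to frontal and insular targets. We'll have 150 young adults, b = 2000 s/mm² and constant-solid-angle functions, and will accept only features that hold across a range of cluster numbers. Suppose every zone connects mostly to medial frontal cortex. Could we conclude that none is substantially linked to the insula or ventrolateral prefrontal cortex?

An arbitrary cluster count is the standard criticism, and testing a range takes care of it. The difficulty arises earlier, because some of your targets lie along major bundles while others can be reached only by crossing them. Strong orientations capture streamlines at crossings. Destinations downstream then look well connected, and those on the far side look isolated, however stable the subsequent statistics are.

Your lateral targets lie beyond the cingulum, forceps minor and anterior thalamic radiation. Those front-to-back bundles often cause human tractography to miss cingulate connections with both areas. The profiles would be short of lateral counts, and a real zone could be merged into its neighbours. So that conclusion wouldn't follow.

Look at the orientations between seed and targets. If they are predominantly anterior–posterior, correct them before clustering. With everyone aligned, work out how much the amplitude varies across people, as a standard deviation, for each voxel and each of a few hundred directions. Divide the native amplitudes by it within the deep frontal crossing only, keeping clear of the poorly aligned gray–white boundary. Faint orientations that everyone shares then count for more.

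Retrack with the same parameters and cluster both datasets. Increases should be concentrated in the insula and ventrolateral cortex, whereas a rise everywhere suggests mere flattening. Don't assume the benefit carries over to multi-tissue deconvolution, where it is untested.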